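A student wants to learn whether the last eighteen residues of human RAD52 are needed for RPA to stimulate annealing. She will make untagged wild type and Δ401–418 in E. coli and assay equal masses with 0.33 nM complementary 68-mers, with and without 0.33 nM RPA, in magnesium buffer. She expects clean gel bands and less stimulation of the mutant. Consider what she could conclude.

RAD52 that runs as one SDS-PAGE band can contain both open and closed rings.

**1. Why might her expected result mislead her?**

This deletion can increase the closed fraction. As prepared in one laboratory, closed rings lack RPA stimulation and bind single-stranded DNA some ten times less tightly. The mutant could thus respond poorly despite having normal open rings.

**2. How should she check?**

Laboratories differ on both ring forms and RPA stimulation, and some preparations show only closed rings. She should examine both proteins by high-resolution cation exchange, using 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 with reductant, and identify peaks through electron microscopy class averages. To resolve a mixture, she holds the salt at the first, open peak for five column volumes, resumes the gradient and gel-filters each pool.

**3. Which comparison answers her question?**

She should compare open pools at equal nominal ring concentrations, counting ten subunits each and titrating from below one ring per strand, since excess inhibits. She should call the residues necessary only if RPA stimulates her open wild type but not her open mutant.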